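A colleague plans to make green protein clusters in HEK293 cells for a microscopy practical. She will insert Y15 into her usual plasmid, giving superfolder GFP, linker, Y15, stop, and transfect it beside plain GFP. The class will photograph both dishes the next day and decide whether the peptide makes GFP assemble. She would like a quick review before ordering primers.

Superfolder GFP clusters only weakly in these cells when Y15 is the last thing in the chain. As drawn, the practical could persuade students that a working tag does very little.

The primers should encode start, all fifteen tag residues, a short glycine linker, GFP, HA, stop. Keeping her present order and adding HA after Y15 works about equally well. She should use HA specifically, because its sequence may matter.

Photographs also miss small clusters, and visibility depends on the cargo's own oligomerization. Have the class record parallel and perpendicular emission, subtract untransfected-cell background from each, and calculate anisotropy, r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥), with G correcting detector bias. Energy transfer among clustered fluorophores should bring the N-terminal fusion to roughly half the plain GFP value. A diffuse cell with lowered r therefore counts as containing clusters. Add a control dish whose tag has a central proline substitution.

She should redesign the primers for the N-terminal fusion and have students report anisotropy with every photograph.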